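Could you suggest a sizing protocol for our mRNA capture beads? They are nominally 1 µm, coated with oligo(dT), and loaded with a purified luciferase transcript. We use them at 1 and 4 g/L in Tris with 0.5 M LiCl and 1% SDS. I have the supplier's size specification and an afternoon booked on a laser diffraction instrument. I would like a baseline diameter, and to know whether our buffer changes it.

The natural first move is to take the baseline in deionized water, where charge repulsion should be strongest. With loaded beads, that can give you the larger reading. Expect clusters of roughly 3–6 µm within minutes, bigger at higher concentration, however briskly you stir. In your salty SDS buffer, expect about 1.1 µm. Salt screening alone gets this backward, probably because RNA links the beads while adsorbed SDS keeps them apart.

Take your baseline in the buffer, starting at 4 g/L, where any growth will be fastest. Probe-sonicate 0.4 L for one minute at about 50 kW/m³ to remove clusters left by storage. Measure immediately, then every five minutes with stirring, and confirm single beads under a microscope. Repeat at 1 g/L. Fill the instrument with buffer too, and check binding capacity after sonication.

This behavior is known from only one bead type, so run water as a separate test condition. If you need the cause, add unloaded oligo(dT) beads and buffer without SDS.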